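Platelet counts help a diagnostic model recognise dengue. At a new hospital, some methods use that model to estimate prevalence, assuming that cases and non-cases each look as they did elsewhere. The estimate can run high, probably because other differences between hospitals are read as extra disease.

In brain imaging, activity credited to an option's value may partly reflect confidence, which rises alongside it. Leave confidence out of the regression, and the value effect can swell. In both cases, an estimate takes in something that the model has no place for.

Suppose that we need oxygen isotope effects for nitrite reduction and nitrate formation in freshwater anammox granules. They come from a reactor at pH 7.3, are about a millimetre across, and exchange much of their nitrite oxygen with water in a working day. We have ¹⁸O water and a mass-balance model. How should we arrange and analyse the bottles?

Any exchange that our model omits corresponds to the hospital differences or to confidence, and the isotope effects stand to receive it. In marine anammox, their fitted values can drift with the water's label, probably for this reason. Granules may behave likewise, in either direction, and a pooled fit would pass off the blend as a constant. Unlike confidence, the missing piece has no known measurement to add, so we test for its symptom.

1. Split each batch across unlabelled, +25, +55 and +110‰ water, in triplicate.
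2. Fit each bottle separately.
3. Plot every parameter against water δ¹⁸O, including the combined nitrate term.
4. Pool only if no trend appears. Otherwise refit at a series of fixed exchange rates, and report surviving drift as model uncertainty.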